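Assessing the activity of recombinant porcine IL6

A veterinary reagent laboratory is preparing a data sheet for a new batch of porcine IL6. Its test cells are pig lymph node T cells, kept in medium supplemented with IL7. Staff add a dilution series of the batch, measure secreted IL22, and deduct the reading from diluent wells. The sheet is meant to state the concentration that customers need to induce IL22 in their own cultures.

An activity measured this way may belong partly to the medium. IL7 can make a weak dose of IL6 effective without raising background IL22, and deducting the blank cannot correct for this. Customers who omit IL7 might then need more IL6 than advertised. Evidence for the interaction rests on a single mouse line, so it must be checked in pig cells.

1. Wash the cells thoroughly and prepare all dilutions without IL7.
2. Run two identical IL6 series, including zero and submaximal doses, and restore maintenance IL7 to just one. Give both a known IL22 inducer as a control.
3. After 24 hours, record IL22 and viable cell number for every well.
4. Deduct each series' own blank. At each dose, subtract the net response without IL7 from that with IL7 to obtain the interaction.
5. Repeat the arithmetic per viable cell, and confirm it with cells from other animals.

If withdrawal damages survival or the control response, use the lowest IL7 concentration that preserves them, and state on the sheet that the activity is conditional on it.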